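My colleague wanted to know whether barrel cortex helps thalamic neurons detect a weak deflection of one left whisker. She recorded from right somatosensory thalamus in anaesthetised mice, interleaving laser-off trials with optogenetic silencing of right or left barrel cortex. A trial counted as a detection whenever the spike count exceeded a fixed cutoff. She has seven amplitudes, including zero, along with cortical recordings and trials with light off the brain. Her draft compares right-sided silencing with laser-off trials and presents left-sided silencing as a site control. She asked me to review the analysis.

The design suits the question, and she should go ahead.

One-sided silencing needs extra care when an animal reports whether it felt something. Contralateral silencing can then push choices toward "no" and ipsilateral silencing toward "yes", so their difference overstates the sensory loss, and a bilateral condition is needed to see whether the bias cancels. Findings on this differ between labs, and anyone running such a task should test it in their own animals.

These mice were anaesthetised. Each "detection" comes from a cutoff applied to spikes, so there is no choice for the laser to bias. A change in thalamic firing is the very thing she set out to measure. I would finish the analysis as follows.

1. Confirm that the recorded units respond to the stimulated whisker and that the light covered its cortical column.

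2. Use the cortical recordings to verify suppression at all amplitudes, particularly the largest.

3. Keep each unit's counting window and cutoff identical across conditions, and calculate hit rates and zero-amplitude false-alarm rates.

4. Calculate d′ = z(hit rate) − z(false-alarm rate) at each amplitude, using one consistent correction for rates of zero or one. Show spontaneous and evoked firing too, because removing cortical feedback may alter either.

5. Estimate the effect as right-sided silencing minus laser-off. Inspect the off-brain trials for light artefacts, and use left-sided silencing to show how specific the effect is to the cortex connected with the recorded thalamus.

6. Summarise within each mouse and give confidence intervals across mice, since units from one animal are not independent.

She does not need to add bilateral silencing. Her conclusion should describe how cortex affects the detectability of thalamic responses under anaesthesia.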